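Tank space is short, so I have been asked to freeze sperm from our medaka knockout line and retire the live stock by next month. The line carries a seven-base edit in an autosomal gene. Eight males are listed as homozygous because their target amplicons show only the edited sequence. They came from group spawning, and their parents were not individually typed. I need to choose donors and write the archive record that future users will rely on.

That record will promise that every sperm carries the edit, and I can't promise it yet. A male with the edit on one chromosome and a deletion over a primer site on the other gives exactly the same trace. Half his offspring would inherit the deletion and, after recovery with normal eggs, sequence as wild type. Someone could then use them as controls.

So I'll count copies in each donor before retiring anything. I'll place digital PCR assays at both genotyping primer sites, clear of the edit, and compare them with a single-copy autosomal locus. Ratios near 1 support homozygosity, while about 0.5 at either site disqualifies the male. Fish showing both edited and normal sequence can validate my two-copy reading.

I have no evidence yet that this stock harbors a deletion. I'll look for old failed samples and retest them with adjacent-exon and unlinked primers, mapping any persistent gap. If I can identify the parents, both should carry the edit. Only verified males get frozen, individually, with their dosage results recorded.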